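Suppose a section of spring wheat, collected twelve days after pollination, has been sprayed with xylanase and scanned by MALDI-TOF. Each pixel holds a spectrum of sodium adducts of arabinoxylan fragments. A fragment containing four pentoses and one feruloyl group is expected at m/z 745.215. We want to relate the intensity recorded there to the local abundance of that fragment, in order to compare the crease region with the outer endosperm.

A pentose plus an acetyl contributes 174.053 Da, against 176.047 for a feruloyl. An acetylated five-pentose fragment thus appears at 743.221, with an M+2 isotope that the TOF cannot distinguish from our target. Writing F for the true feruloylated signal gives:

I(745) ≈ F + 0.1 × I(743).

Heavy acetylation in young grain makes the second term dominant, so subtraction leaves an unreliable remainder. We must instead eliminate that term by including a ferulate-sparing acetylxylan esterase with the xylanase. When enough is used to abolish 743, I(745) ≈ F, and the regions can be compared.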